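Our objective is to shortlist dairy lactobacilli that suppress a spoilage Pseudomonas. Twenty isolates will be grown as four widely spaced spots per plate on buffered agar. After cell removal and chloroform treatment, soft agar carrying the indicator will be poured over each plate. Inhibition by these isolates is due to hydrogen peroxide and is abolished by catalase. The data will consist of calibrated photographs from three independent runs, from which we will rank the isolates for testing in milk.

The analysis depends on whether a zone can be attributed to the spot beneath it. That becomes doubtful when an inhibitor penetrates agar poorly, as some peptide bacteriocins do. Material left on the surface can apparently travel with the molten overlay and inhibit growth far from its producer. Here the inhibitor is hydrogen peroxide, a small, water-soluble molecule that diffuses readily into agar. Ordinary centered halos are expected, and conventional zone measurement will be used.

1. Agar depth, inoculum density, spot volume, and incubation conditions will be held constant. The interval between cell removal and overlay will also be fixed, because peroxide decomposes.
2. Footprints will be outlined on the dish before cells are removed. Isolate positions will be randomized in each run.
3. Every run will include a known producer, a nonproducer, and a plate without spots. A run will be repeated if these controls fail or the lawn is uneven.
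4. A reader unaware of isolate identity will measure two perpendicular diameters of each halo and of its footprint.
5. Zone width will be calculated as (mean halo diameter − mean footprint diameter) / 2 and credited to the isolate at the center. Absence of clearing will be scored as zero, and clearing confined to the footprint will be noted separately.
6. Where adjacent halos merge enough to hide their edges, those isolates will be repeated farther apart.
7. We will report each isolate's mean width and standard deviation, treating the run as the unit of replication. The five highest-ranking isolates that inhibit in all three runs will advance to milk.

Routine retesting on individual plates and replicates with altered pouring directions are unnecessary for this inhibitor. The ranking will describe inhibition under these plate conditions, which reflects growth as well as peroxide output, and closely ranked isolates will be treated as comparable.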